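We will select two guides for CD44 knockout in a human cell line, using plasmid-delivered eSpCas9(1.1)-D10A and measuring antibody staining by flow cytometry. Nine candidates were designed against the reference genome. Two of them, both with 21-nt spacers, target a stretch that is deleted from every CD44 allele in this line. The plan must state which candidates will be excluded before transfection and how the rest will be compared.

Both guides within the deletion will be excluded and replaced as usual. Exclusion is premature when a guide merely cuts poorly with the nuclease or has an unusual spacer length, since it can still function in a D10A pair. These two have no target to bind, and a nickase needs one whatever partner is supplied. They require no rescue test. We will confirm the targets and PAMs of the remaining and replacement guides against this line's sequence, assay suitably oriented pairs with the nickase, and select the pair with the largest CD44-negative fraction.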